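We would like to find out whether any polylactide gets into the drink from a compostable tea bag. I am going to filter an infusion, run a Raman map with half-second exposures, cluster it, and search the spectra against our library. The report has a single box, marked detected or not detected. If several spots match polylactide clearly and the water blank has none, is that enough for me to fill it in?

That would be enough. Had you wanted numbers or sizes, I would ask you to check a few fields against a photograph and longer individual spectra, since rapid maps miss polylactide particles and shrink their outlines, to a degree that depends on the lab. Your form asks only about presence, however, and overlooking some particles cannot cancel a clear identification of others. Run the map as planned, inspect the matching spectra beside the reference, and save them with the blank. With those matches in hand, mark polylactide as detected.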